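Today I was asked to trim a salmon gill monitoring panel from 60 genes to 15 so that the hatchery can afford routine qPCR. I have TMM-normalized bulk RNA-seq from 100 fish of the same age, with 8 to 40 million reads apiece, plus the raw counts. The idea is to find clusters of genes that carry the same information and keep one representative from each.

Calling genes redundant means trusting their correlations. TMM gives each fish one factor, yet many genes don't scale proportionally with library size. Their remaining trends could make unrelated markers look interchangeable or separate true partners, however tidy the PCA. So first I'll compute every normalized gene's Spearman correlation with log library size, expecting about 95% inside ±0.2 (2/√n). If clearly more spill out, then, lacking biological groups, I'll regress each gene on log library size and cluster the residuals. That could remove real biology too, so I'll verify the groupings by qPCR.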